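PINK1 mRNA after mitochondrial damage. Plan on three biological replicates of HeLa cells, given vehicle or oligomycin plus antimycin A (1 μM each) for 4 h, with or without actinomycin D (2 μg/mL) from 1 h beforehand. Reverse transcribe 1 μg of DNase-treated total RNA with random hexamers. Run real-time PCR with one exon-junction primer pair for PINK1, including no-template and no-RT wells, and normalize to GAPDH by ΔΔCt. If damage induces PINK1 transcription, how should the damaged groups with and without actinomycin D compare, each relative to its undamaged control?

The amount of PINK1 mRNA reflects synthesis and decay. Actinomycin D at 2 μg/mL, added an hour early and left in, should block most synthesis before damage begins. Basal PINK1 mRNA may fall over the five hours, but comparing each damaged group with its own undamaged control accounts for that. GAPDH mRNA is long-lived and should remain an adequate reference over this interval.

One possible concern is reliance on a single primer pair. To create a false induction, an off-target product or alternative transcript would have to contribute a substantial share of the signal and also respond to damage. Junction primers, DNase treatment and the no-RT and no-template wells make genomic DNA and contamination unlikely explanations, while random hexamers limit positional bias. With a single product of the expected size and good amplification efficiency, nothing here suggests such an artefact, and a second pair is optional.

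If damage induces PINK1 transcription, the damaged group without actinomycin D should therefore show a fold change above 1 relative to vehicle, with a negative ΔΔCt. The damaged group with actinomycin D should stay near 1 relative to actinomycin D alone, with a ΔΔCt near zero, even if both lie below untreated cells. Loss of the rise supports transcriptional induction, whereas a rise that persists under actinomycin D would point to mRNA stabilization.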